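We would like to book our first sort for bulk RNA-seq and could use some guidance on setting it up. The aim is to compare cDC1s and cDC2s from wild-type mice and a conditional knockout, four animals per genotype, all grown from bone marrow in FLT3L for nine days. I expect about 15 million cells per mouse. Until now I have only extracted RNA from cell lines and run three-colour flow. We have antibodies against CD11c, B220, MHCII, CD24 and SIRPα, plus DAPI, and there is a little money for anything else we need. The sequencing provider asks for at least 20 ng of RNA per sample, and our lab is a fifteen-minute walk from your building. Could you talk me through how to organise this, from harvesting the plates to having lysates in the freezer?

I'd sort 100,000 cells of each subset per mouse, which should clear 20 ng for all 16 samples. Book a pilot with one spare culture to check gates and RNA yield, then two sessions of about four hours. Stagger the cultures so each session has two mice per genotype on day 9, keeping batch separate from genotype.

Buy Fc block, CD115 and CX3CR1 antibodies to clean up the cDC2 gate, XCR1 to confirm cDC1s, and a low-input kit such as RNeasy Micro. If money allows, add CD64 to exclude macrophages and CD83 to track maturity. Send us your fluorochromes before ordering. You'll also need compensation beads for single stains, unstained and DAPI-only cells, and fluorescence-minus-one controls for each new marker.

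Harvest by gentle pipetting, without trypsin or scraping, and keep everything cold, especially as CD115 is labile. Use PBS with 2% FCS and 2 mM EDTA. Block for ten minutes, stain each sample in 300 µL for 25 minutes, wash, and filter through 35 to 40 µm mesh at 10 million cells per mL. The walk is fine on ice in the dark. Bring spare buffer and dry ice, and add DAPI on arrival.

We'll use a 100 µm nozzle and gate live, single, B220-negative, CD11c+ MHCII+ cells (CD64-low, if stained). Within those, cDC1s are CD24-high XCR1+ SIRPα-low and cDC2s are MHCII-high SIRPα-high CD24-low and negative for CD115 and CX3CR1. In FLT3L cultures, CD115+ CX3CR1+ precursors can otherwise make up about half the cDC2 sample, adding macrophage-like transcripts. Record their frequency for each mouse, as it may differ by genotype. Check a knockout culture beforehand, since the deletion could shift markers or deplete a subset. Allow 20 to 30 minutes per mouse, alternating genotypes.

Collect into 1.5 mL low-bind tubes containing 300 µL of cold buffer, and rerun a little to confirm at least 95% purity. Spin each pair promptly at 400 g for five minutes, remove the liquid, vortex in 350 µL RLT with 1% β-mercaptoethanol, and freeze on dry ice before storing at -80°C. If the pilot shows scarce cells, sort all samples directly into TRIzol LS instead to avoid losing pellets.

Extract in genotype-balanced batches with DNase treatment. Measure by high-sensitivity Qubit or Bioanalyzer Pico, aiming for a RIN above 8, because NanoDrop is unreliable at these concentrations.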